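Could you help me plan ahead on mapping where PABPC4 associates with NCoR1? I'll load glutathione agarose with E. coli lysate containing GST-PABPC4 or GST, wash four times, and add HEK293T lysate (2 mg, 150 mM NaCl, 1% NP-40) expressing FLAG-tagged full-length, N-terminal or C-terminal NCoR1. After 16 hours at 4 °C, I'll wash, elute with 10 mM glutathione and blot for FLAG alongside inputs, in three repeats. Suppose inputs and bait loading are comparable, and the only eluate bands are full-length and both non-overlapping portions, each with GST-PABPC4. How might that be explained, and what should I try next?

The simplest explanation is that NCoR1 has at least two regions that can each associate with PABPC4, one in each portion. That is quite plausible for a scaffold of about 270 kDa with long disordered stretches and several partner-binding surfaces. I would next subdivide both portions and test whether the association is direct.

Sticking to GST or the resin would not explain your result. The GST-only beads carry the same tag, resin and bacterial background, and meet the same lysate for the same 16 hours, yet give no band at comparable loading. Glutathione elution further favours material held through the bait. All three constructs do share FLAG, but it would have to bind PABPC4 itself strongly enough to survive washing, which is unlikely for this eight-residue tag. I would take the association as dependent on PABPC4 and NCoR1 sequences.

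Because the prey is supplied in whole lysate, either region could make contact directly or through another molecule. RNA is the obvious candidate with a poly(A)-binding bait, and a shared protein partner is also possible.

For the mapping, divide each portion into three or four overlapping fragments, keeping folded domains such as the SANT domains intact, and repeat with the same GST control and inputs. Binding confined to particular fragments would locate the sites. Then delete those regions from full-length NCoR1, singly and together. If they act independently, each single deletion should retain some binding and the double deletion should lose it.

To establish how they bind, repeat the pull-down with and without RNase I, which cuts poly(A), and then test the smallest binding fragments as purified, nuclease-treated proteins. Comparing PABPC4's four RNA-recognition motifs with its linker and C-terminal MLLE domain would then map the other side of the interaction.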